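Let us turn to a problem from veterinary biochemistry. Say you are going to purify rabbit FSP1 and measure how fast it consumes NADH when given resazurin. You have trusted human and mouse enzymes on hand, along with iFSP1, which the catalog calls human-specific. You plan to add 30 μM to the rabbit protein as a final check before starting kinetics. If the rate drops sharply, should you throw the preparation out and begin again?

No, because a nonhuman enzyme is not guaranteed to escape this compound. In the NADH/resazurin assay, iFSP1 inhibits purified mouse FSP1 with an IC50 of about 13 μM, compared with about 0.3 μM for human. At 30 μM, both lose much of their activity. Those figures do not settle the rabbit enzyme's sensitivity, so plan on the assumption that a high dose can inhibit it too.

What you want is a curve for each species. Preincubate each protein for 10 minutes with an iFSP1 dilution series or DMSO. Add NADH, let the absorbance at 340 nm settle, and start with resazurin. Divide each initial slope by its DMSO control and fit against log dose over three independent runs. Use the same enzyme concentration where you compare species, since unequal amounts could distort the gap.

Keep your rabbit preparation, verify its identity by intact mass, and go on to the kinetics, with its curve as the reference for later rabbit batches.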